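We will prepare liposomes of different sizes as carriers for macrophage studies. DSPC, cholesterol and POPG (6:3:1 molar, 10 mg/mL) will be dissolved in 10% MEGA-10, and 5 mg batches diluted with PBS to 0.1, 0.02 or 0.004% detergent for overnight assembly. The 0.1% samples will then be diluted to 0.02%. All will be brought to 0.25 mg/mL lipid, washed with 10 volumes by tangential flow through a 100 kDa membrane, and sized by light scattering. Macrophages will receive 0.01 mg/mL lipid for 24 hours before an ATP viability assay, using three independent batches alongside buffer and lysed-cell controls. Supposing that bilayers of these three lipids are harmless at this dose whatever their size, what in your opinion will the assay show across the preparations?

With the bilayers harmless, the remaining candidate for toxicity is residual MEGA-10. Each batch starts with 50 mg, but every preparation enters filtration at 0.02% or less, well below the critical micelle concentration of roughly 0.2%. The monomers pass freely through a 100 kDa membrane, so concentrating the liposomes does not concentrate free detergent, and ten wash volumes ideally remove over 99.99% of it. Detergent in the bilayers exchanges with the water and is washed out too.

Even if some lingered, dosing adds a 25-fold dilution. With no washing at all, free detergent would be at most about 0.0008%, or roughly 25 µM, some two hundred times below the critical micelle concentration. An implausibly high residue of one detergent molecule per lipid would add only about 15 µM. Neither amount should damage macrophage membranes.

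I expect ATP signals close to 100% of the buffer control for every preparation, with ordinary batch scatter and no trend with size, while the lysed cells read near background.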